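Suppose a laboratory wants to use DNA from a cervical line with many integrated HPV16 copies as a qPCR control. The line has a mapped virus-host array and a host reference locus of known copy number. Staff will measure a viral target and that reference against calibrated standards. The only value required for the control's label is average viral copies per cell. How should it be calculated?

Start with what enters the tube. Let the extract represent C cells, containing on average A viral copies in the mapped array, B in any virus-only arrays and E in episomes. Every copy bearing the target sequence supplies one template, so the viral count is V = C × (A + B + E).

If the reference locus has R copies per cell, its count is H = C × R. Dividing removes the unknown cell number:

A + B + E = R × V/H.

Trouble arises when this sum is reported as A alone. In W12 subclones, virus-only arrays exist alongside the mapped array despite one major breakpoint pair, one prominent FISH focus and matching viral and flanking amplification. A claim about A therefore requires fiber-FISH to identify the arrangements and a single-cutter Southern blot to estimate their shares.

This label asks only for the sum. Moving a copy from A to B leaves V unchanged, so arrangement cannot alter the answer and ordinary calibrated qPCR is sufficient.

The procedure follows from the equation.

1. Extract DNA from the batch that will become the control, and mix it thoroughly.
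2. Run dilution series of quantified viral and reference standards, together with no-template controls. Fit Cq against the base-ten logarithm of input copies for each assay.
3. Measure both targets in replicate using equal amounts of sample DNA, keeping within the range of the standards.
4. Convert each Cq using its own curve, with copies = 10^((Cq − intercept)/slope). Average the replicates to obtain V and H.
5. Multiply V/H by the known R. Use the line's actual value, because cervical lines are often aneuploid.
6. Repeat at a second dilution to check that inhibition is not distorting the ratio.

Write R × V/H on the label as average HPV16 copies per cell, and put the control into use.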